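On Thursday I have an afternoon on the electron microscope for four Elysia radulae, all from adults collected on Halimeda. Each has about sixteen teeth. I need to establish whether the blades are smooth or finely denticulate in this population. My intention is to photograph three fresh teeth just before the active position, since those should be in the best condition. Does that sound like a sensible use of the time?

Three teeth would leave about four fifths of each radula unseen. Smooth and denticulate blades can share a radula, and denticles can turn up on an old tooth when the active one lacks them. Whether fresh teeth alone are reliable has not been established.

Before Thursday, mount the radulae sideways so that both limbs show their cutting edges. Begin each with an overview, labelling the active tooth 0, the ascending teeth A1 onward and the descending teeth D1 onward.

Spend most of the afternoon taking close-ups along every reachable, fully formed blade, through to the last descending tooth. Book more time if necessary. Give each tooth a row for position, damage and state. An edge is smooth only after you have tilted the stage, and it is unscorable if concealed, dirty or broken.

Afterwards, total the denticulate and scorable teeth for each limb of each slug. Describe and illustrate any mixed radula as such, noting that the character alone cannot then delimit the species. Compare all four adults before suggesting wear, which cannot explain smooth, fully formed unused teeth.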